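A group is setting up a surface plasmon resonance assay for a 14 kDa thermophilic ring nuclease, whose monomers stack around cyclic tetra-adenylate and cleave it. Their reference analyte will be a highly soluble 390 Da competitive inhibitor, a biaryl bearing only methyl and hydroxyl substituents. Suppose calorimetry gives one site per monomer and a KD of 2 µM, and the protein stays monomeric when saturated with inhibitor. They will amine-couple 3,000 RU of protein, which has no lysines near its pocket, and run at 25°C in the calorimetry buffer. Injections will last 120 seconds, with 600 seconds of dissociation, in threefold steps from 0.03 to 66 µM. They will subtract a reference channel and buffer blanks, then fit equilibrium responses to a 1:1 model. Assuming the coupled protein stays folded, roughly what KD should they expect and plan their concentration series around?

A solution KD carries over to a chip only if tethering leaves the binding event intact. For this enzyme, the main concern is assembly, since monomers fixed to dextran may be unable to stack, and a ligand that needs a site built from several subunits would then bind far more weakly. That could matter greatly for cyclic tetra-adenylate. The inhibitor, however, occupies one site per monomer and leaves the protein monomeric at saturation, so its measured affinity owes nothing to stacking.

The coupling chemistry is also unlikely to disturb it. With no lysines near the pocket and the fold preserved, most sites should remain accessible, and any that are completely blocked would lower the maximum response without shifting the KD. Residual negative charge on the dextran can attract or repel a charged analyte, but a biaryl carrying only methyl and hydroxyl groups should be essentially neutral at ordinary assay pH. Its high solubility makes aggregation unlikely, and keeping the calorimetry buffer avoids changes in salt or protonation.

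Is such a small molecule detectable? The mass ratio of 390 to 14,000, multiplied by 3,000 RU, predicts a maximum response of about 84 RU. Even a half-active surface would give about 40 RU, comfortably above noise after reference and blank subtraction. A dense surface can slow apparent kinetics through mass transport and rebinding, but neither moves the equilibrium plateau. Small ligands with micromolar affinity usually equilibrate within seconds, so the injection and dissociation times are generous.

At a KD of 2 µM, the eight concentrations would run from roughly 1.5% to 97% occupancy, with the midpoint near the centre of the series. They would still define the curve if the affinity proved threefold tighter or weaker.

The group should expect a KD of about 2 µM and run the series as designed. Agreement within twofold to threefold is likely, allowing for ordinary concentration errors and differences between methods, and nothing in the proposal calls for a change.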